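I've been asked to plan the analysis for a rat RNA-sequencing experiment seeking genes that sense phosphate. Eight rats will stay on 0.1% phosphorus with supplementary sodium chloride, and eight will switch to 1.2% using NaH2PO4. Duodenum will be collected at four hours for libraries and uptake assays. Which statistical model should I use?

One group gets a compound with several properties, and the other gets only some of them. Properties that always travel together can't be separated statistically, so the interesting one collects all the credit. I remember this from malaria parasites, where a supposed gene-activating domain can owe its whole signal to the DNA-binding protein carrying it.

My "phosphate" coefficient would also contain acid, and I suspect that it could nominate false sensors. Correlating genes with uptake wouldn't help, because the rise in uptake on acidic high-phosphate food hasn't been reproduced at matched pH. That evidence is inconsistent between labs, and doesn't prove acid responsible.

Since NaH2PO4 acidifies food and sodium chloride doesn't match that, I need a third group to check. I'll request a blend starting at 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, with its slurry and the base's adjusted to pH 7.2 and cations balanced throughout. I'll model diet with three levels, using blend versus base for phosphate, and acidic versus blend for formulation.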